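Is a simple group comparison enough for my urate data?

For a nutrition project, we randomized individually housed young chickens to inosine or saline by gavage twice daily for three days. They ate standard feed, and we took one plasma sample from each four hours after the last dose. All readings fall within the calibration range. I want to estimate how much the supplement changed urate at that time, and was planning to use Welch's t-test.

Plasma urate depends heavily on whether an animal can break it down with uricase. Mice can, and an oral inhibitor may block the enzyme only partly. ICR mice on standard chow can remain near saline levels four hours after one to three days of oxonic acid at 1.5 g/kg twice daily, and reach only about 120 µM with added inosine. In Kunming mice, however, 250 mg/kg of potassium oxonate daily by mouth for a week can raise urate, together with kidney injury. Outcomes are inconsistent between laboratories, so anyone using mice should test their own regimen and timing before trusting an extrapolation from injections.

Your animals are chickens, which lack functional uricase and excrete urate as their main nitrogenous waste. There is no enzyme blockade that could have fallen short, so go ahead with your analysis.

Plot the individual values, run Welch's test with each bird as one observation, and report the inosine-minus-saline difference with its 95% confidence interval. Use logarithms if the values are strongly right-skewed. Describe the estimate as the effect at four hours.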